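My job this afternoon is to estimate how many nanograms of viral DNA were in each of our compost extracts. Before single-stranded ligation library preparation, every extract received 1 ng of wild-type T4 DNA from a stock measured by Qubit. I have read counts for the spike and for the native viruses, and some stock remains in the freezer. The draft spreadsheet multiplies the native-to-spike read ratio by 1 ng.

These counts arise from DNA molecules competing for reads roughly in proportion to their actual mass, so everything depends on what the spike really weighed. T4's cytosines are hydroxymethylated and glucosylated, which appears to make Qubit read about threefold low. Our nominal nanogram was probably nearer three.

Single-stranded ligation passes most of that surplus along, giving T4 around two to three and a half times its nominal share. I would worry about drastic spike loss with multiple displacement amplification, which we did not use. The spreadsheet therefore probably understates every extract severalfold.

I'll calculate native mass = (native reads / spike reads) × k × 1 ng, starting with k = 3. A read ratio of ten would then mean about 30 ng.

To measure k, I'll thoroughly purify some spike stock and an unmodified DNA, then divide the spike's absorbance-to-Qubit concentration ratio by the unmodified one. I'll label the totals approximate, because the default has little replication behind it, absorbance is imperfect, and any residual library penalty against T4 would push my estimates high.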